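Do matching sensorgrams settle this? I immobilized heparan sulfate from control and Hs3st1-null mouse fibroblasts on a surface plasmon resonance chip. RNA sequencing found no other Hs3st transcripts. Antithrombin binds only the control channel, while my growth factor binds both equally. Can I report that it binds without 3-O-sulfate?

That report would treat your knockout channel as free of 3-O-sulfate when most could still be there. Antithrombin detects a subset of motifs, and missing reads don't establish missing products. You have shown only that Hs3st1-dependent antithrombin sites are unnecessary.

How much typically persists is poorly established, so digest both preparations with heparin lyases I and II and quantify several 3-O-sulfated tetrasaccharides, alongside disaccharides, by LC-MS/MS against carbon-13 standards. Restrict your claim to whichever structures were lost. Without that measurement, describe the other motifs as untested.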